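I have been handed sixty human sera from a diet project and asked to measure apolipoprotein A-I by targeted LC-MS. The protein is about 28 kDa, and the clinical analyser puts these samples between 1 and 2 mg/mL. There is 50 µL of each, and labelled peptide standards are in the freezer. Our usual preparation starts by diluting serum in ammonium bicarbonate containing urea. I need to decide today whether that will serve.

At 1 to 2 mg/mL, this is one of the most abundant proteins in serum, and its peptides will be easy to see in a whole digest.

Its small size did make me pause over the diluent. For a small protein at ng/mL levels, I would precipitate the abundant proteins with 60% acetonitrile and keep the supernatant. I would then need plain water, because salt brings small proteins down at lower solvent percentages and urea may hold albumin in solution. Here I have no need to deplete anything, so there is no solubility window to protect. Buffered urea is the right choice, and I will proceed as usual.

1. I will mix 5 µL of serum, containing roughly 350 µg of protein, with 45 µL of fresh 8 M urea in 50 mM ammonium bicarbonate.
2. I will add dithiothreitol to 10 mM and incubate for 30 minutes at 37 °C, avoiding higher temperatures to limit carbamylation.
3. I will add iodoacetamide to 25 mM and leave the tubes in the dark for 30 minutes at room temperature.
4. I will dilute to 500 µL with the bicarbonate buffer, bringing the urea below 1 M.
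5. I will add the labelled peptides and 7 µg of trypsin, then digest overnight at 37 °C.
6. I will acidify with formic acid, desalt on C18, dry the peptides and redissolve them for injection.
7. I will read the light-to-heavy peak area ratios against calibrators taken through the same preparation.

Labelled peptides cannot account for incomplete digestion, so I will run a time course on pooled serum to confirm that the signal levels off. That pool will also go into every batch to track precision, and I will compare the finished values with those from the analyser.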